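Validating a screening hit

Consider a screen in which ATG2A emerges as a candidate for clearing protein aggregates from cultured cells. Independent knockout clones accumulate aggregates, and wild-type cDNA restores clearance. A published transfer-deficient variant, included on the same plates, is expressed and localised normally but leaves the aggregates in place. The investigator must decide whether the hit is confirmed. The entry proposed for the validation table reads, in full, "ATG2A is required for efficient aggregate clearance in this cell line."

The hit is confirmed by the ordinary logic of knockout and rescue. Agreement between independent clones makes a clonal peculiarity unlikely, and recovery with wild-type cDNA ties the defect to the missing protein.

Further work becomes necessary when an investigator uses a mutant to say which activity of ATG2A matters. The protein both joins membranes and passes lipid between them, and a variant labelled transfer-deficient may have lost both abilities while still reaching its usual location. Assigning a phenotype specifically to transfer therefore calls for evidence that tethering survives.

Here, however, the entry states only that the protein is required. That statement holds whichever activity the variant has lost, and it would hold had the variant never been included. It needs neither a tethering assay nor a qualification.

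To complete the validation, score aggregates in parental, knockout and rescued cells with identical imaging settings. Treat independent experiments as the replicates, show by immunoblot that the protein is lost and restored, and enter the sentence as proposed.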